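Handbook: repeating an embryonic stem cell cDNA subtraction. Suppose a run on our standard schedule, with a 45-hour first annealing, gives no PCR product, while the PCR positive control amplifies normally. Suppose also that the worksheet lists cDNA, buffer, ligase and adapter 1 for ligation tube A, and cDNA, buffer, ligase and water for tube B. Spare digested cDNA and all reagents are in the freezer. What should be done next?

1. **Repeat the ligation for portion B, with adapter 2 included.** The worksheet shows that this portion never received an adapter. Efficient amplification requires hybrids with a different adapter on each strand, and this run could not form any.

2. **Leave the hybridization conditions alone.** A blank result after a long first step can have another cause. In embryonic stem cell subtractions, exceeding about 18 hours leaves no amplifiable library if PEG remains at 5% for the second hybridization. Our standard schedule already takes it to 15%, however, and no amount of PEG can supply a missing adapter. The omission in tube B is enough to explain this failure.

3. **Check both ligations before going on.** Use the usual PCR with an adapter primer and a primer for a transcript present in the sample. This confirms that each portion carries its adapter before you commit three more days. If none of portion A remains, ligate a new batch alongside B.

4. **Set up new first hybridizations.** Mix each ligated portion with a 35-fold excess of driver, the cDNA being subtracted. Denature and anneal separately for 45 hours in 5% PEG. There is no reason to shorten this step, because its length improves enrichment on our schedule.

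5. **Pool in the normal way.** Combine the portions without denaturing again, make the routine addition to 15% PEG, and anneal for 24 hours. A 10 µl pool takes 2.5 µl of 55% stock. This is the stage at which strands from A and B pair.

6. **Amplify with the usual program.** Include the positive control, and check enrichment of a transcript known to be specific to the sample of interest.

Record the failed run as an omitted adapter, discard its pool, and proceed with the newly ligated material.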